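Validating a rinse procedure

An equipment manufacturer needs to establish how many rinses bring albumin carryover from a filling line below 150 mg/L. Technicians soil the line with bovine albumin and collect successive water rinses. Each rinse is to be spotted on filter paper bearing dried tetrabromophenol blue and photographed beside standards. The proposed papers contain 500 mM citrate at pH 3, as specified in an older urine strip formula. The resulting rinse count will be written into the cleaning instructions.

The telling detail is that a urine formula is being used on paper for nearly unbuffered samples. Its acidity can shrink the slope two- to threefold, and surplus citrate flattens it further, so residual protein may look like a blank. Reformulate at pH 4, drying 100 mM citrate and 5–10 mM dye separately. Compare triplicate calibrations at pH 3, 4 and 5 in one session, measuring the red channel after 15 minutes, and then try weaker citrate. Select by slope and linearity, regardless of blank colour. Set the rinse count only once spiked rinses at 150 mg/L read accurately.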